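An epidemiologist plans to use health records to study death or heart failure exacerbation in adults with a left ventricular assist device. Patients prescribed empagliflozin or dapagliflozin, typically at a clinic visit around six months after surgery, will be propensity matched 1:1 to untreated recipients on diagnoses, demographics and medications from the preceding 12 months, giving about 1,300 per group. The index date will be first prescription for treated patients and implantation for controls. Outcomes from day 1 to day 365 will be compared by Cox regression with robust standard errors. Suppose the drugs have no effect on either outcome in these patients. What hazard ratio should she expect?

Propensity-matched Cox comparisons were built to mimic trials, in which both groups start follow-up at the same clinical moment. Using different index events is tolerable mainly in stable chronic disease, where risk changes little over a few months. Assist device recipients lack that property. Death and right heart failure cluster in the first weeks after implantation, and the hazard then falls steeply.

Controls are followed from surgery to month 12, including that dangerous period. Treated patients are followed from about month 6 to month 18, having already survived it and become well enough for a clinic prescription. Matching on earlier diagnoses cannot align those clocks, and robust standard errors do nothing to the bias.

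The distortion is likely to be large. As a rough illustration, mortality of 15 to 20% in the first postoperative year, against 8 to 12% in the year starting at month 6, gives a hazard ratio near 0.5 to 0.6 without any drug effect.

She should therefore expect a hazard ratio well below 1, plausibly around 0.5 to 0.7, falsely suggesting protection. Each treated patient should instead be matched to a recipient alive, untreated and attending clinic at the same time since implantation, with covariates assessed up to that date and follow-up starting there.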